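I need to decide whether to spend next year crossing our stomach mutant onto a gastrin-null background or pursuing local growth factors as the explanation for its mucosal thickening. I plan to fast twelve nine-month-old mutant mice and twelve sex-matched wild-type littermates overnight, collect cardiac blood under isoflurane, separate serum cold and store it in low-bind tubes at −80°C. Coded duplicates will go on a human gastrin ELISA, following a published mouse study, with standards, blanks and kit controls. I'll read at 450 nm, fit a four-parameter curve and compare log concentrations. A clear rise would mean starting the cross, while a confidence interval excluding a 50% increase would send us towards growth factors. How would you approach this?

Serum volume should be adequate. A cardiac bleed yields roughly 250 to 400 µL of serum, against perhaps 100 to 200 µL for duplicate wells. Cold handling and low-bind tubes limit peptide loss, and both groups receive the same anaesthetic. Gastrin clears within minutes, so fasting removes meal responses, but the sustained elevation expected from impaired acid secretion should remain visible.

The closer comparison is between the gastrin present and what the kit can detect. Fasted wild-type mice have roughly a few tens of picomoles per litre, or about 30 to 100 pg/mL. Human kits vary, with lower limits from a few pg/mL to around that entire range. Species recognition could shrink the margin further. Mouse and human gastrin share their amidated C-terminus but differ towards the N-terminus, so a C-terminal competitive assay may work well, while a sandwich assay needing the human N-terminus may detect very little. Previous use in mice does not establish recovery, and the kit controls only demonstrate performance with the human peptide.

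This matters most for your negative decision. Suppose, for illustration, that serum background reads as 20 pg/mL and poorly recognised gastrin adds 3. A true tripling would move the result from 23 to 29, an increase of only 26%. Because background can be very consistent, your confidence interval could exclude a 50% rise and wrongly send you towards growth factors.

What would show that the kit can see a real rise in a mouse? Spiking with the human standard tests the wrong peptide. Synthetic mouse gastrin comes closer, but tests one added form rather than the mixture an animal secretes, and a cross-reacting substance can dilute as neatly as the hormone. The direct test is serum from mice whose own gastrin is already known to be high. If those read much like normal mice, a flat result in your mutants means nothing, however narrow the interval. Because your decision turns on a modest rise, the kit must also distinguish more than just an enormous one.

Before thawing the study samples, I would run sera from about four mice with established hypergastrinaemia, such as a line that cannot secrete acid, beside four matched normal mice fasted and bled in the same way. Require clear separation of roughly the expected size, with the high sera still reading proportionally when diluted towards the normal range. If the difference is absent or strongly compressed, switch to a radioimmunoassay shown to detect raised mouse gastrin. Your kit may pass, but only a null from an assay that does should send you towards growth factors.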